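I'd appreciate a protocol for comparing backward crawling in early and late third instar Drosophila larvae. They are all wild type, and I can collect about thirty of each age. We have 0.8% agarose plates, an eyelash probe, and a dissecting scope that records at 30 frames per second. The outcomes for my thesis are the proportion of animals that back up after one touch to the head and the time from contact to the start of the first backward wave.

Use an ordinary touch assay on freely moving larvae. Touch falls short when you need a string of backward cycles to calculate period and intersegmental phase. For that, you would leave a floss filament tied around the thorax to sustain the behavior. Both of your outcomes are settled by the first wave after a single contact, so a brief stimulus is just what you need.

1. Stage the larvae from timed egg collections, keeping food, density and temperature the same. Alternate the two ages during each session.
2. Rinse a larva, blot it gently, and place it on agarose. Give every animal the same settling time, such as one minute.
3. Start recording, with both the probe tip and the body segments in focus. Wait until the larva is crawling straight ahead, away from the wall.
4. Touch the head once with the eyelash. Keep the operator, site and direction constant, and practice on spare animals so that the force is consistent.
5. Keep filming through a response window chosen beforehand, such as five seconds. Test each larva only once to avoid habituation.
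6. Score a response when a contraction wave starts within that window and travels from front to rear. Note head withdrawals, pauses and turns separately. Use coded filenames, although body size may reveal the age.
7. Subtract the contact frame from the frame in which the backward wave begins, and divide by 30 to get seconds. Your resolution is about 33 milliseconds.
8. Report the proportion responding at each age with a binomial confidence interval, and compare the ages with Fisher's exact test. Keep animals that did not reverse in the denominator.
9. Summarize latency among responders with the median and interquartile range, and compare the groups with a Mann–Whitney test. State how many animals contributed, since a gentle touch will not make them all reverse.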